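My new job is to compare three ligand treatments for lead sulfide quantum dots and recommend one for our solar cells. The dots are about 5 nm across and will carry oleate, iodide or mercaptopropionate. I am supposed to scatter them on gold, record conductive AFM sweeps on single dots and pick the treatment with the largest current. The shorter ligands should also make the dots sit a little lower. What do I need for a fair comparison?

I should test a dot-sized insulator before ranking anything. Below about 20 nm, some setups show current on insulators too, conceivably from leakage between tip and substrate. If mine does, I could end up rewarding a treatment just for bringing the tip nearer the gold. Findings vary by lab, and some instruments stay quiet at a few nanometres, so the check is worth making.

I'll use small silica particles, holding tip, force and substrate fixed, and touch bare gold first and last to prove the tip conducts. Every sweep needs its actual tip height, since the nominal dot size hides differences between treatments.

If silica carries current, I'll measure silica and gold particles from dot height to well past 20 nm, then plot zero-bias slope against height to see where silica drops to noise while gold stays high. Continuous dot films above that height could offer indirect evidence, though loose clumps could look falsely insulating.

I'll compare single dots only if silica is quiet at the heights of all three preparations. Otherwise, I'll call that comparison inconclusive and make thicker films.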